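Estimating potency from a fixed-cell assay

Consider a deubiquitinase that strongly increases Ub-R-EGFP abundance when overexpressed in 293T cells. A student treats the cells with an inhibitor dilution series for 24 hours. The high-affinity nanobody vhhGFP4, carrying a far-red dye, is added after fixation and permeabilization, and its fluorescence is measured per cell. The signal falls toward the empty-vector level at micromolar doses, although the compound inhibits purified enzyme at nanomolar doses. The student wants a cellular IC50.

An ordinary dose-response analysis is appropriate. A high-affinity nanobody causes trouble when it tethers a deubiquitinase to the reporter in living cells. The bound fusion can then prevent degradation without catalysis and conceal inhibition, which calls for a weaker binder. Here the nanobody arrives after fixation, when degradation has already stopped. It serves only as a stain, and its affinity should be left alone.

Subtract the staining background measured in cells lacking the reporter, and divide each value by the corrected untreated mean. Fit the replicates to y = bottom + (top − bottom)/(1 + (c/IC50)^h), where c is inhibitor concentration and h is the slope. Check that the doses cover both plateaus, and report the IC50 with its confidence interval. As usual, check viability and enzyme expression, and counterscreen against another deubiquitinase to detect nonspecific reporter loss.

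The gap between the two potencies gives no reason to redesign the assay. Compounds can be hundreds of times less potent in cells than against purified protein, so the student should report both values with their conditions.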